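In cell culture, extracellular 2'3'-cGAMP can survive overnight in medium containing charcoal-stripped fetal bovine serum (FBS). With Gibco 12676029 serum, added cGAMP persists on MC38 cells, which lack the cGAMP-degrading enzyme ENPP1, but is degraded when they express active ENPP1. Assuming that any serum destroys cGAMP could therefore lead you to underdilute ELISA samples, starve cells needlessly, or add a protective inhibitor that blocks the activity you want to measure. The likely explanation is that this serum has little cGAMP-degrading activity, although whether that reflects stripping, the source lot or other processing isn't established.

1. Replace the growth medium with DMEM containing 10% of this stripped serum. This is workable for measuring cellular degradation and inhibitor potency, but isn't shown to be better than ordinary FBS.
2. Add any test inhibitor 30 minutes ahead. Add cGAMP to 100 ng/mL, take a time-zero sample, and incubate for 20 hours at 37 °C.
3. Check each serum lot by running step 2 without inhibitor in replicate cell-free wells, with and without 10% serum. Compare final with time-zero concentrations. If neither falls by more than the scatter between replicates, use the lot. If only the serum wells lose cGAMP, change lots. If serum-free wells also lose it, check your handling and the ELISA. This shows whether the lot is suitable, but not why.
4. For ENPP1-negative, fully inhibited or cell-free wells, first try diluting as though nearly all the added cGAMP remains. For an ELISA with a standard curve midpoint of 2 ng/mL, that means 1:50. For ENPP1-positive or uncharacterized cells, also run less diluted samples.

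Overnight persistence at 100 ng/mL holds in this serum for ENPP1-negative MC38 cells, MC38 cells expressing catalytically inactive ENPP1, and HepG2 cells given enough inhibitor to block their ENPP1. It isn't established for other suppliers or lots, other cells, higher serum fractions, lower cGAMP concentrations or longer incubations.

Expecting loss is still right for cells with active ENPP1, including untreated HepG2 cells, even in stripped serum. It is also right in the circulation of mice, where hydrolysis is rapid, and collecting their blood directly into a saturating amount of ENPP1 inhibitor is a workable precaution. For culture assays, if your serum lot keeps cGAMP near its time-zero concentration, use it without a protective inhibitor and start with dilutions for near-input concentrations wherever ENPP1 is absent or blocked.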